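When Bacillus subtilis depends on secreted proteases to feed on albumin, a large share of non-producers can stall the whole culture. With producers in a small permeable insert and non-producers, about 80% of the cells, in the surrounding well, neither strain grows measurably within nine days. Producers facing cell-free medium do grow. In shaken mixtures, yield at a fixed endpoint falls as the starting non-producer share rises. Treating placement or ratio as unimportant can therefore cost you the culture and make a shareable enzyme look unable to rescue.

The likely reason is that producers alone pay for the enzyme while non-producers drain the released nutrients. Alternatively, non-producers may consume the carried-over nutrients needed to get started, so producers merely lag or remain spores past the endpoint.

1. Establish whether an essential nutrient is available only through the enzyme, as nitrogen is with 1% bovine serum albumin and 0.5% glycerol.

2. Calculate the starting share as non-producers divided by all cells in the connected liquid, counting cells as density times volume.

3. For Bacillus rescue, put producers in the 1 mL well and non-producers in the 250 μL insert at equal density, giving 20% non-producers. Both grow robustly within nine days in static culture at 30°C. Yield may still suffer: a Bacillus simulation predicts about a third less with just 10% non-producers.

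4. For yield measurements, higher shares or other systems, test whether yield falls. Fixing layout and producer inoculum, run replicates with 0 (cell-free medium), 20, 50 and 80% non-producers at high and low substrate. Include accessible-nutrient controls. Follow each to its plateau, keeping flat cultures well beyond the producer-only plateau. This shows whether yield suffers, not why. If mixtures keep pace, keep your ratio. If they catch up, extend your endpoint. If they stay low, raise the producer share. If controls fail, suspect antagonism or setup faults.

This collapse is known for one Bacillus background on one protein. Results differ between labs, so check your own system. In Pseudomonas aeruginosa, protease-deficient mutants reduce yield on abundant casein, but below 0.5% casein, yield can peak with about half mutants. In the fungus Magnaporthe oryzae, mixtures with invertase non-producers can make more spores than pure producers on 1% sucrose agar, or catch up late in shaken liquid.

Choosing placement and ratio freely is right for Bacillus on accessible nutrients, such as 0.5% glutamic acid with 0.5% glycerol. Pure producers on albumin with glycerol start slowly but recover, so wait for them.

When growth depends on the enzyme, give Bacillus producers the large well, and follow slow mixtures to their plateau before reporting lost yield.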